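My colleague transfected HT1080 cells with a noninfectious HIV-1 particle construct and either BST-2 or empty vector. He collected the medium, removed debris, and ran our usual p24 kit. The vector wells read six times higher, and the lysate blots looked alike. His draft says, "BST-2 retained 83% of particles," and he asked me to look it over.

Taking the ratio straight from the medium is the natural first move, but it counts soluble p24 along with particles. Because BST-2 need not restrain soluble protein, most of his restricted sample may be non-pelletable. Matching lysates do not address this. Differences of five- to eightfold measured his way can be about twenty- to fortyfold in pellets.

He should delete the percentage and describe a sixfold drop in supernatant antigen, probably a lower bound on the particle effect. Experience differs between laboratories, so he should then check for himself.

After reserving input samples, he should ultracentrifuge equal volumes through 20% sucrose and assay the pellets and remaining liquid. The amounts must add back to the input, or a lost pellet could pass for strong restriction. The figure to report is vector pellet p24 divided by BST-2 pellet p24, normalized to cellular Gag. Blotting dilutions of the vector pellet will test that figure and expose altered Gag cleavage. If both conditions pellet in similar proportions, he can keep his sixfold estimate.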